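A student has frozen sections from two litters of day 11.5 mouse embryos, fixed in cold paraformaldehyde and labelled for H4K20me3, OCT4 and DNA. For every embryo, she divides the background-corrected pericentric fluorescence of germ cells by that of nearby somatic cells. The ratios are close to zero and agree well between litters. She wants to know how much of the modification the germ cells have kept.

Post-fix new sections for 30 minutes at 37 °C, reasonably in 4% paraformaldehyde, before staining, and verify the ratio in nuclear spreads.

To see why, write the corrected signal approximately as S = k × M × f. Here k represents staining and imaging gain, M is the local amount of mark, and f is the fraction detectable after preparation. Within one slide, k cancels:

S(germ)/S(soma) = [M(germ)/M(soma)] × [f(germ)/f(soma)].

The student's ratio measures retention only if both fractions are equal. With routine fixation at day 11.5, detection falls selectively in germ cells, possibly through altered epitope availability. Bright somatic staining says nothing about f(germ), and additional litters repeat the same bias.

The preparation must therefore change. Additional fixation preserves germ cell signal, whereas citrate retrieval alone does not prevent false loss in paraffin. Because equal detection is still not guaranteed, she should also dry freshly dissociated cells in fixative and detergent and measure those spreads. Loss requires absence in both preparations. She should expect H4K20me3 to be clearly reduced but present.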